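A sluggish enzyme can look unremarkable in a flask and still win in a fermenter. In microbes that convert an acid to an alcohol, slowing the first reaction can improve both growth and output, possibly because less toxic aldehyde collects between the steps. As in many processes, effort beyond a certain level costs more than it gains.

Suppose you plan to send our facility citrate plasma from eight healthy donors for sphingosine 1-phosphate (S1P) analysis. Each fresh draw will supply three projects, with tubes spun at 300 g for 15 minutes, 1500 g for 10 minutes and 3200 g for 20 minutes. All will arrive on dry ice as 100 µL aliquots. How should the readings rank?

A ladder of increasing force, like a ladder of enzyme speeds, invites you to predict steady improvement. Here improvement means losing platelet S1P, and the cost at the top may be release from packed erythrocytes, though that is unproven. Expecting a steady decline, you might decide that two tubes had been swapped.

S1P can fall and then climb. Expect the platelet-rich 300 g plasma to be much the highest. The 1500 g plasma may be lowest, with the 3200 g plasma slightly above it, but predict this only after confirming platelet removal. Other laboratories' results vary, and faster spins sometimes lower S1P further. Please count platelets in all three preparations before freezing, and label them by donor so that we can check the order within each draw.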